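Getting intact RNA from a nematode means breaching its cuticle. I read that warm digestion with detergent and protease fragments the RNA, probably because nucleases work on during slow lysis. The yield looks normal, so a concentration reading gives no warning.

I also read about peptide particles that carry messenger RNA into cells. After weeks in the refrigerator they can be less toxic than when fresh, probably because free peptide joins the particles or sticks to the tube. The mechanisms differ, but neither mixture stays as it was made.

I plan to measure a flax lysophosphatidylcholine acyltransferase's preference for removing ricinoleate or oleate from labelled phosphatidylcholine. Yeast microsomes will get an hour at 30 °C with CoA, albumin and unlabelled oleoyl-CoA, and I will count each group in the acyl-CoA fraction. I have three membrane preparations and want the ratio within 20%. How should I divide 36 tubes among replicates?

My products will also sit in a mixture that is still reacting, where early forms give way to later ones. Acyl-CoA is my intact RNA, and the yeast's thioesterases are my nucleases. As with the particles, what I test at the end will differ from what formed. Replication would give me a tight ratio that wrongly favours oleate.

I couldn't have deduced that direction. These microsomes split ricinoleoyl-CoA about five times faster than oleoyl-CoA without albumin, and albumin shields only oleoyl-CoA. Almost all released ricinoleate becomes free acid, unlabelled trap or not.

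I can't denature everything at the outset, as one can with worms, so I'll count free acids from the chloroform phase by thin-layer chromatography and add them to the acyl-CoA. Each preparation gets four complete reactions, four empty-vector controls to subtract, and four with excess dithionitrobenzoic acid. That scavenges CoA, so release should fall to traces unless phospholipases cause it. I'll estimate precision from the three preparations' summed, corrected counts.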